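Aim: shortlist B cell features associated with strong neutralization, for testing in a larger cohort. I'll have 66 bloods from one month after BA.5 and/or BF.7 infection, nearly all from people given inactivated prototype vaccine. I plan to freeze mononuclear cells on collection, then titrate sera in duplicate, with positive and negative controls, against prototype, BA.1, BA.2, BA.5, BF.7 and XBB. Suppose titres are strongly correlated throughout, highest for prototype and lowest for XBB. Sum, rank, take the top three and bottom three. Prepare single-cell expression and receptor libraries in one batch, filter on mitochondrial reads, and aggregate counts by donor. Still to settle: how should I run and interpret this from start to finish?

The first question is whether the ranking depends on the variants included. A raw sum is dominated by prototype titres and includes variants that participants probably never encountered. To change the comparison materially, however, donors strong against one variant would have to be weak against another. With strong correlations throughout, a different panel might swap neighbouring ranks, but would hardly move anyone between the extremes of 66 people. XBB contributes little to the sum anyway. Ranking by mean log titre, and by BA.5 and BF.7 alone, provides an easy check.

The second question is what the cells represent. At one month, the plasmablast burst has largely passed, much of the antibody comes from plasma cells in tissues, and spike-specific cells are a small minority of circulating B cells. Unselected libraries will therefore mostly describe subset composition, expression state and overall repertoire. That suits a search for correlates, although expanded clones cannot be called neutralizing without testing their antibodies.

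The plan can proceed as written. Freeze cells consistently, repeat discordant titrations, and select the extremes, breaking any ties at the detection limit by a preset rule. Record age, vaccination and sampling interval, since any could track the groups. Thaw all six together, enrich B cells if numbers would otherwise be low, remove doublets, and check that mitochondrial filtering does not disproportionately deplete one donor or subset. Aggregate counts by donor within each B cell subset, and summarize subset frequencies, isotypes, somatic mutation, V gene use and clonality per donor, allowing for cell numbers.

The result will be a three-versus-three comparison of generally strong and generally weak neutralizers, rather than a measure of breadth independent of titre. Shortlist large differences that are consistent across donors, and test them against continuous titres in the larger cohort, expecting the effects to shrink.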